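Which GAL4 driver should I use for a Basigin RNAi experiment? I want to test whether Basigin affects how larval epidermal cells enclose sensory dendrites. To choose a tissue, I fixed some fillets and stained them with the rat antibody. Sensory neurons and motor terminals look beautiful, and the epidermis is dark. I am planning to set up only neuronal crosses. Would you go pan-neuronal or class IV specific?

Keep an epidermal driver in the plan, because your stain cannot exclude that tissue. When fixation comes first, this antibody can miss epidermal Basigin completely while labeling neurons and motor terminals well. Their brightness does not validate the dark epidermis.

Before choosing crosses, repeat the stain with the antibody going onto live fillets. Dilute it 1:100 in saline without detergent and leave it on for 15 minutes at room temperature. Rinse in PBS three times for 3 minutes, then immediately fix in 4% paraformaldehyde for 18 minutes. Use Tween-20, starting around 0.3%, for blocking and later steps. The antibody reportedly does not tolerate Triton X-100, although swapping detergents alone will not bring the epidermis back.

Look for cell outlines and stretches of dendrite that overlap Coracle, with fixed-first and no-primary samples imaged identically. Support for this method is qualitative, and live labeling can cluster proteins, so compare with a Basigin GFP trap. Signal along a dendrite could come from either cell, so knock down each tissue separately.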